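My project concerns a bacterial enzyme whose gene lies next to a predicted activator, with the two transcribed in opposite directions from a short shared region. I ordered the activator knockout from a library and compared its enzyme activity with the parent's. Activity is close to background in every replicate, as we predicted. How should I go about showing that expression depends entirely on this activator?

Begin by showing that the mutant still has an intact enzyme gene and control region. A library deletion can remove part of either, producing apparently total dependence even when the true dependence is zero. Replicates all inherit that defect.

1. Position the construction primers' homology arms on the parent genome, or sequence both cassette junctions, to define the lost segment.
2. Compare that segment with current gene boundaries and control sites on each strand.
3. If it reaches the target or its control region, treat the strain as a double mutant. Replace it with a sequenced deletion inside the activator's coding region that spares the shared DNA.
4. Measure the clean mutant, parent and target knockout together. Add knockouts of any co-regulated genes and an unrelated knockout with the same cassette.
5. Divide the activity lost in the clean mutant by the activity lost in the target knockout. A value near one supports complete dependence, assuming other enzymes contribute equally in each strain.
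6. Express the activator alone from a plasmid. Activity should return if the target is undamaged.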